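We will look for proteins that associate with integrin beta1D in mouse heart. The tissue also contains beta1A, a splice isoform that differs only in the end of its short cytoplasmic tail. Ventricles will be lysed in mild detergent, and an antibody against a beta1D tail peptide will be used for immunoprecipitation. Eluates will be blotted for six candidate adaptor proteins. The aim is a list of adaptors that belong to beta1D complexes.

Adaptors will be assigned only after we establish which isoforms the beads recover. A tail antibody can collect a sibling isoform, as the LAMP2B antibody ab18529 does with LAMP2A in human lysate, and ours might behave similarly. Enrichment over IgG would not reveal this.

Equal portions of lysate will go to anti-beta1D, anti-beta1A and matched IgG. The input and all three eluates will be blotted for each adaptor and specifically for beta1A. A pan-beta1 antibody cannot serve here, since it detects both forms.

Beta1A above IgG background in the anti-beta1D eluate will classify the capture as mixed. Whether it arrived on the antibody itself or in a scrap of undissolved membrane, its presence makes ownership of shared adaptors ambiguous. We will then try tissue or cardiomyocytes lacking only beta1A, confirming that beta1D and the adaptors remain in the input. An adaptor still recovered above background does not require beta1A.

Pending that result, shared adaptors will be reported as unassigned, with a statement that the antibody recovers both isoforms.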